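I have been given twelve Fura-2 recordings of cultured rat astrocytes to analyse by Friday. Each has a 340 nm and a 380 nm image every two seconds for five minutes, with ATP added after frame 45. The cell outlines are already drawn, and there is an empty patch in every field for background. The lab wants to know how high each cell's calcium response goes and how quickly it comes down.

The obvious first move is to subtract each cell's average resting ratio and read off the peak. But that assumes the ratio cancels fading, and the two signals can fade at different rates. A sinking ratio would give me smaller peaks and falsely quick recoveries, and a rising one would do the reverse.

So I will calculate ratios from aligned, background-subtracted images, average over the cells, and fit D(t) = a·exp(−bt) to frames 1 to 45, letting b take either sign. Should I pin the curve to the last frames too? No, because calcium may still be raised there, and I would erase real response.

I will extend D over all five minutes and multiply each cell's ratio by D(0)/D(t). Only then will I subtract its resting mean, find the peak A at time tp, and fit A·exp[−(t − tp)/τ] for the recovery time τ.

Astrocytes can be active unprompted, so I need to confirm that those 45 frames are quiet. Any cells that ignored ATP should stay flat to the end after correction.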